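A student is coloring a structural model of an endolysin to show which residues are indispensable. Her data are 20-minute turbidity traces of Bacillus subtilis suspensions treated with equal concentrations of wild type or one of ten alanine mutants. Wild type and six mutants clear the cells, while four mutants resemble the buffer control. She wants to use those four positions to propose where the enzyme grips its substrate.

**1. Can she mark the four residues as indispensable?**

She cannot do so yet. Lysis often follows a sigmoid, and a mutation can stretch the opening plateau beyond an hour while leaving eventual killing close to normal. Her traces cannot separate a late enzyme from a dead one.

**2. What should she measure before building the model?**

She should follow the same doses for three hours or more, with enzyme-free controls, and keep going while curves are unfinished. Three hours is only a thinly supported guide, so she must watch her slowest mutant. Counting survivors against matched controls at one and three hours will reveal whether killing catches up.

**3. Which values belong on the structure?**

She should fit control-corrected optical density to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], obtaining the top A1, bottom A2, midpoint t0 and width τ. One map should show lag, t0 − 2τ, and another maximal rate, (A1 − A2)/(4τ), because final clearing alone conceals kinetic defects. Any mutant that stays flat is labeled as showing no lysis at that dose within that time.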